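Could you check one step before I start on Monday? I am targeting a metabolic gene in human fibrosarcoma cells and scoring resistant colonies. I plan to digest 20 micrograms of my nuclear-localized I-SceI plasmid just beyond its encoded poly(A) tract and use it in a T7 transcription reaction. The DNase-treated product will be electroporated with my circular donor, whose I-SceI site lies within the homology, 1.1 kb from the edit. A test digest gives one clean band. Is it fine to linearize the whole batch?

Yes, go ahead. Linearization becomes a concern when the selectable donor itself is cut before electroporation. In fibrosarcoma cells, that can lower stable integration and targeting, perhaps because the open DNA is degraded on its way in.

The plasmid you are digesting is a transcription template and never enters the cells. It should be linear so that the polymerase runs off at a defined point. Your donor still arrives as a circle.

1. Digest the template completely, preferably with an enzyme that leaves blunt ends or 5-prime overhangs, and purify it.
2. Make capped RNA, treat it with DNase and clean it up thoroughly.
3. Check that the transcript is intact and of the expected length.
4. Electroporate a few micrograms with 10 micrograms of circular donor in 0.8 mL, including a control without RNA.
5. Plate for selection, and seed about 500 cells without drug so that you can express colony yield per viable cell.

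Then genotype as usual, checking both junctions and sequencing the edit before and after backbone removal.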